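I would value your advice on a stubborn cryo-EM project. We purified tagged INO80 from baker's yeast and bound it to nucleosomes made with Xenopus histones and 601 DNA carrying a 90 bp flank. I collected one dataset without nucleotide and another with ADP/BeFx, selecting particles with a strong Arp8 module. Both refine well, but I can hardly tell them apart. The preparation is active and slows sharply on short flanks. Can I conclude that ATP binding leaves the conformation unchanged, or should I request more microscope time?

Most people would collect more movies and classify harder. That is unlikely to help, because frog histones obscure this enzyme's nucleotide response, probably by favoring its ground state. Your short-flank control would pass with either species. For now, you can claim no visible change on Xenopus nucleosomes only.

First, and above all, remake your octamers using yeast H2A, H2B and H3. Keep your frog H4, as yeast H4 is awkward to produce and the substitution matters twofold or less.

Second, put both octamers on your existing DNA and compare sliding before booking the microscope. Mix 40 nM INO80 with 10 nM nucleosomes for a saturating single turnover. The yeast reaction can be over before your first sample at 30°C, so run both at 10°C, or drop ATP from 1 mM to about 80 µM in both.

Third, fit your remodeled fractions with y = p + (y0 − p)exp(−kt), taking y0 as the starting level, p as the endpoint and k as the rate constant. In the cold, expect the yeast substrate to be several dozen times faster.

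Fourth, if you see a gap, try yeast dimers alone and yeast H3 alone, and check that the two gains multiply to the total. Each should give you roughly sevenfold, so neither hybrid is sufficient for grids.

Fifth, freeze the matched complex with and without ADP/BeFx. Merge the data for classification, then count how each condition populates each class. Check for bound nucleotide, closed ATPase lobes, further unwrapping and fading Arp8 density. Please stop requiring a strong Arp8 module, because that filter could discard the activated particles you want.

When you write this up, describe module mobility as an inference from weak density with an analog, and its relationship to speed as a correlation. Your existing gels remain valid evidence of flank-length dependence.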